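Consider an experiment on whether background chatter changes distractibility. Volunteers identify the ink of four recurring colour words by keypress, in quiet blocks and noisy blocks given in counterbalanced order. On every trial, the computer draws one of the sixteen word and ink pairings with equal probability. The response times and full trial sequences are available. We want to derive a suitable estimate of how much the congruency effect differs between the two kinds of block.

The usual approach estimates a congruency-by-block interaction while adjusting for the previous trial. Its potential flaw is that words retrieve responses from their own last appearances, often further back, and this can generate an interaction when blocks differ in congruent proportion. We can derive whether it does so here.

1. Let there be k colours and a congruent proportion p. Suppose responding is faster by b whenever the word's last response is needed again.
2. A congruent trial requires the colour that the word names. The last appearance required that colour only if it too was congruent, so the match probability is p.
3. An incongruent trial requires one of k − 1 other colours. The last appearance had that particular colour with probability (1 − p)/(k − 1).
4. Retrieval therefore adds b × [p − (1 − p)/(k − 1)] to a block's congruency effect. This simplifies to b(kp − 1)/(k − 1).
5. Subtracting one block from another gives a spurious interaction of bk(p₁ − p₂)/(k − 1). Where this is nonzero, the model needs a predictor coding whether each word's last response matches the current one.
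6. In this experiment, all sixteen pairings are equally likely, so k = 4 and p = 1/4 everywhere. Then kp − 1 = 0, and response retrieval adds nothing to either congruency effect, even if chatter changes b.

The ordinary analysis is therefore appropriate. Remove errors and the trials after them, and code current congruency, previous congruency and noise as ±0.5. Fit `cong * noise + cong * prev_cong` with participant random effects, and report the `cong:noise` coefficient and its confidence interval as the change in interference.

Empirical support for the retrieval account varies between laboratories, but this balance follows from the randomisation. You can check it by counting matches, which should make up about a quarter of each condition.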